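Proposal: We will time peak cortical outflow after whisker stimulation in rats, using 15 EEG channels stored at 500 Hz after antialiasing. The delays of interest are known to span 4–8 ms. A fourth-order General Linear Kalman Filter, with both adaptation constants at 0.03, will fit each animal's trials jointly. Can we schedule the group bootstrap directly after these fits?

Review: The bootstrap inherits whatever the fits produce, and these come from a quickly adapting estimator. Given too many coefficients, such estimators follow noise. That happens to joint Kalman fits at 1000–2000 Hz with customary constants, where the many lags breed spurious connections that hide the driver. Resampling animals would not repair that.

Your data, however, enter the model at 500 Hz, where four lags cover the longest delay. The timescales are known, timing is the object, and 0.03 lies within the 0.02–0.05 range suited to this rate. These are the conditions in which joint fitting is appropriate. Keep the fits as proposed and schedule the bootstrap straight afterwards.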